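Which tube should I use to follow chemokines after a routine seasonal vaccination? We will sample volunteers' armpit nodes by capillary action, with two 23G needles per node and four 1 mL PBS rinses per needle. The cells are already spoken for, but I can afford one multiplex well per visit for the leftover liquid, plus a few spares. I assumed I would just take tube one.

A needle retains only a few microliters, so even your strongest rinse is diluted around a hundredfold. Collecting enough protein can therefore matter more than avoiding blood. Tube one may look cleanest, yet the opening pass tends to yield less protein and less consistent profiles.

Provisionally choose the first rinse from needle two. Use ice-cold PBS, centrifuge for five minutes at 400 g, and freeze each supernatant on its own at −80°C. Adding later rinses only weakens the signal. Log a red tint, but keep the sample.

Spend some spare wells on finger-prick blood, loaded into the same type of needle, rinsed with 1 mL, and handled identically. Proteins detectable in the aspirate but not in this control are hard to blame on bleeding.

The evidence is limited and comes from healthy neck nodes, so armpit nodes responding to a vaccine need a pilot. Run both needles' first rinses from a few volunteers under one detection rule. Compare overall abundance, correlation between volunteers, and how many proteins are undetected in matched blood.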